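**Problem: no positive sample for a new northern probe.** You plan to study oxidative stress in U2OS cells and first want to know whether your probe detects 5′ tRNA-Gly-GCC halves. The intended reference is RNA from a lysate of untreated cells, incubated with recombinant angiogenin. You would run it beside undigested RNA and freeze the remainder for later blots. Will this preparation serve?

The nuclease is supplied directly, so nothing depends on a cell responding to a chemical.

The choice of chemical matters when living cells have to release their own RNases from the inhibitor RNH1. In U2OS cells, hydrogen peroxide alone yields few or no halves, and N-acetylcysteine prevents cleavage caused by menadione but not by arsenite. Laboratories have had differing results, so compare those treatments yourself when you move to intact cells. Your reference involves none of them, and an ordinary digest is suitable.

1. Wash the cells in cold PBS, lyse them on ice in a mild, non-denaturing buffer near neutral pH, and spin out the debris. Leave out commercial RNase inhibitor, since many such products inhibit angiogenin.
2. Divide the lysate into equal portions. Add buffer to one and increasing amounts of angiogenin to the others. The lysate's own RNH1 will bind some enzyme, so the smallest amounts may do little.
3. Incubate at 37 °C and withdraw samples at several times, such as 10, 30 and 60 minutes.
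4. Stop each reaction with acid guanidinium-phenol reagent and recover the RNA by a procedure that retains small species.
5. Separate equal amounts on a 15% urea-polyacrylamide gel with a small-RNA ladder. Transfer to nylon, crosslink and hybridize with your probe.
6. Look for a band of roughly 30 to 35 nucleotides that is faint or absent in the buffer-only sample. If you get a smear, use less enzyme or a shorter incubation. If you see only intact tRNA, add more enzyme.

Choose the mildest condition that gives a sharp band while leaving some full-length tRNA. Scale up that digest, store the purified RNA in aliquots at −80 °C, and use it as your positive sample.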